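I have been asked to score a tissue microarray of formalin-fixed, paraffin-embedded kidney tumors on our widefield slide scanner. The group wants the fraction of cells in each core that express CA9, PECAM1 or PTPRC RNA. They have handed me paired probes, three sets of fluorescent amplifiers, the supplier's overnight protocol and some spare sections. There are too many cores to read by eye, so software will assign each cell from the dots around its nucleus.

The software will count any bright dot, so I need to get the chemistry right first. This is hybridization chain reaction (HCR), and a night at the usual 60 nM per hairpin can create signal without a target, probably through sticking or uninitiated polymerization. That would raise my positive fractions on any instrument. A shorter reaction would dim the real dots, which I can hardly afford in autofluorescent kidney. My main change will be to use 6 nM and still leave it overnight.

The case for that figure comes from one laboratory, with no measured size of benefit. I will therefore spend the spare sections on 6, 20 and 60 nM, pairing each with a no-probe slide, and adopt the lowest level that preserves detection in known positive cells. A slide without hairpins will show what the tissue emits by itself.

At 6 nM, my procedure after probe washing will be as follows.

1. I calculate stock volume as final concentration times final volume divided by stock concentration. One milliliter takes 2 µL of each of six 3 µM hairpins and 988 µL of amplification buffer.
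2. I heat the hairpins separately at 95 °C for 90 seconds and give them 30 minutes in the dark at room temperature, while the slides equilibrate in buffer.
3. I mix everything, coverslip 100 µL onto each slide, and allow 12 to 16 hours in the same conditions.
4. I wash for 5, 15, 15 and 5 minutes in 5× SSC with 0.1% Tween 20, stain nuclei, quench autofluorescence and mount.
5. I scan an extra, dye-free channel, drop cells that glow there, and count dots inside expanded nuclear outlines.
6. I place cutoffs at each count distribution's upper tail, then inspect cell shapes and confirm that CA9 and PTPRC rarely coincide.

These scores are not validated molecule counts. Wherever dots fuse, I will report integrated intensity.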